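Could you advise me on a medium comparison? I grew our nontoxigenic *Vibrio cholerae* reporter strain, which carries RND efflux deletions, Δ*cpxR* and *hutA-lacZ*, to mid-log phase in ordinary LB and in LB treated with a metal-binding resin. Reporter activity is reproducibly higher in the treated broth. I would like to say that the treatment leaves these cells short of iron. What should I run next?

Run an ordinary iron add-back. The reporter misleads when efflux loss activates CpxR, which raises *hutA* while other Fur targets stay flat. Iron, like loss of siderophore synthesis, also silences Cpx, so those cases need several Fur targets and a *cpxR* deletion. Your strain already lacks *cpxR*, which closes that route in both broths. Grow replicate cultures in each medium with and without added iron, and assay them at matched density. If iron removes the increase, report that the treated broth limits iron.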